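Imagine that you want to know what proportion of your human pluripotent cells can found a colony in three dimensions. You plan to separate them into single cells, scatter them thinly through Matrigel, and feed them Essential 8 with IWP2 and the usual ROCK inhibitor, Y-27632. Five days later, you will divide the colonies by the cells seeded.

Every colony you count begins with a cell that stayed alive on its own. In this setting, cells die even though the inhibitor is there, so your fraction can badly undersell them. Put in 1% human serum albumin along with 10 µM Y-27632, and survival climbs to roughly what CloneR offers. That holds for formative-like cells at 3,000 per dish, supplemented for five days. Labs do get different results, so compare day-5 colonies in your own line, three dishes with albumin and three without. Make albumin plus inhibitor your starting medium.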